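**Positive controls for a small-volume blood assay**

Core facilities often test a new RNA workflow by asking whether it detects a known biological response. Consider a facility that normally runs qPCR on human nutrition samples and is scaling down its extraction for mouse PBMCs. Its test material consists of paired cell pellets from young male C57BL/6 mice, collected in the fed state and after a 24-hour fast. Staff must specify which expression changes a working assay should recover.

Fasting leaves different signatures in mouse and human PBMCs. The PPARα targets induced in people would make a sound mouse assay look faulty, since Plin2 decreases while Cpt1a and Slc25a20 do not clearly increase. The appropriate benchmark is repression of the SREBP-1 pathway as insulin drops. Measure Srebf1, Insig1 and Scd1, normalize to reference genes, and expect fasted-to-fed ratios below one across the group. Because laboratories do not all agree on this pattern, confirm it with an established extraction and independently verified fasted mice before judging the new workflow against it.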